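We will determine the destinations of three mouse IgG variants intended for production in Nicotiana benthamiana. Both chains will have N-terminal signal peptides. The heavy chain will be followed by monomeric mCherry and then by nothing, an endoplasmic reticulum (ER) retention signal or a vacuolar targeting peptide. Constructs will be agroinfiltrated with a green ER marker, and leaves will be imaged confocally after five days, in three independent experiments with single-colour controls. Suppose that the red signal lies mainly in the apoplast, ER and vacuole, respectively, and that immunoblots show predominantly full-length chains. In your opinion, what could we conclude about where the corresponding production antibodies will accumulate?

The red signal begins as a heavy-chain fusion entering the ER, where it folds and pairs with light chain. Unassembled heavy chain is generally held there by chaperones, so a bulky tag that disrupted assembly could misreport the destination. To change the conclusion, this would have to affect most of the protein. However, mCherry is monomeric and sits beyond the Fc, far from the light-chain interface, and the version without a sorting signal reaches the apoplast. The fusion therefore passes ER quality control, and the tag imposes neither substantial retention nor vacuolar diversion. Since all three variants share that tag, their different destinations are attributable to the added signals.

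Those signals lie at the extreme C terminus, where sorting receptors can reach them. They will also be terminal in the production antibodies, attached directly to the heavy chain. Poorer exposure there is conceivable, but short C-terminal signals generally work on IgG, so a change of main compartment is unlikely.

During transit or after arrival, proteases could release mCherry, which might then persist or travel independently. For this to mislead, free tag would have to supply much of the fluorescence. Predominantly full-length chains argue against that, provided the heavy chain runs at the fusion size, roughly 80 kDa, without a dominant free mCherry band. At the final imaging step, mCherry remains fluorescent in the acidic apoplast and vacuole, so neither pool should be hidden, although brightness will not measure relative yield.

The production antibodies can reasonably be expected to accumulate mainly in the apoplast with no added signal, in the ER with the retention signal, and in the vacuole with the targeting peptide. Minor pools in transit or escaping sorting would not alter those assignments.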